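An embryologist using TgHoxa3-Cre would reasonably assume that it marks hindbrain segments five and six, as described. Its activity actually stops short of the end of six. Neurons born beyond that boundary stay unlabelled, however convincing the signal in segment five.

The standard Myo7a promoter has a comparable blind spot in the ear. Inner hair cells express it brightly while basal outer hair cells remain dark, probably because they read the gene from a different starting point. In each case, success in one population conceals failure in its neighbour.

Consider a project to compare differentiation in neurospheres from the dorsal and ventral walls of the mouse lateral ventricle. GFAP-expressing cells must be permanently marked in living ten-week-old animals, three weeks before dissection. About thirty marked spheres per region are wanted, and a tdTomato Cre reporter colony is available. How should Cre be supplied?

The project depends on marking one small subset of a mixed tissue, and a method can look successful while omitting exactly that subset. A fluorescent ventricular lining, like segment five or the inner hair cells, says little about adjacent cells. If sphere founders escape, both regions will appear to lack GFAP-derived spheres.

This happens with the obvious choice, electroporating GFAP-Cre plasmid from the adult ventricle. It largely marks the ependymal layer, whose labelled cells produce a few neurons in vivo but only fleeting 5–10-cell clusters in culture. The gap probably reflects access, and substituting Nestin or CAG promoters, or waiting eight weeks, does not close it. Supply Cre through the GFAP-CreERT2 line and induce with tamoxifen, accepting recombination in deeper astrocytes. Pilot about three mice, passage full-sized labelled spheres, and scale the cohort to the lower-yielding region.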